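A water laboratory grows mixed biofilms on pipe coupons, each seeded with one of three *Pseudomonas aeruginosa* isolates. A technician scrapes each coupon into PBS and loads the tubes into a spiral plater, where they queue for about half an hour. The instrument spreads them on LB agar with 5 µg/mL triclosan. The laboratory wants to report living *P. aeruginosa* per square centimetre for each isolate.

**Will these plates reveal all the living cells?**

They may not. Although the species normally resists triclosan, half an hour in PBS can leave many viable cells unable to form colonies on LB-triclosan.

**Can one multiplier repair the counts?**

No. The loss differs among strains and apparently with plating density, which changes along the spiral.

**What should the technician change?**

The technician should plate on Vogel–Bonner minimal agar without triclosan, or replace PBS with LB throughout, keeping tubes cool and the queue short. Evidence is limited, so recovery needs checking against plain LB using pure cultures.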